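Junction PCR is meant to find plants in which donor DNA has replaced a gene. Some donors, however, can recreate the junction themselves and land elsewhere in the genome, giving a band of exactly the right size. Counting bands then overstates replacement, which must be confirmed in offspring. A signal with several possible sources tends to be assigned to the desired one.

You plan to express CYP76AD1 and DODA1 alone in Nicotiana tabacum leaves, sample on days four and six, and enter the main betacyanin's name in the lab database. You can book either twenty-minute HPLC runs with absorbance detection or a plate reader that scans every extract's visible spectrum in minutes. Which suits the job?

Like the junction band, an absorbance maximum can have more than one origin. Betanin and its positional isomer gomphrenin I both absorb near 538 nm, and both give m/z 551, so a scan could put betanin in the database wrongly. Here no offspring are needed, because a column separates the candidates.

In N. benthamiana given no glucosyltransferase, the main product appears to be gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6 instead of 5. For N. tabacum this is only a suspicion, so book the HPLC.

1. Obtain betanin from beetroot and gomphrenin I from Gomphrena globosa flowers.
2. Confirm that they resolve on C18, then compare the leaf peak's retention time with each.
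3. Spike each standard separately. The match should enlarge the peak without splitting it.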